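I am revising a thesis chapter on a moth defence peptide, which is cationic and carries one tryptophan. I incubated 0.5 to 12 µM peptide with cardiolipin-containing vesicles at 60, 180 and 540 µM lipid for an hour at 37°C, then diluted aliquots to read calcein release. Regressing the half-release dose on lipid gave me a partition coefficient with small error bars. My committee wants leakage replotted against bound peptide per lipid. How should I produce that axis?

A leakage reading records dye irreversibly lost as peptides insert, cross the bilayer and create defects. Tryptophan emission instead reports each peptide's surroundings. This may explain why leakage-derived coefficients can be severalfold larger, even with tight regressions. At your lower lipid concentrations, such a difference could seriously distort the axis, so obtain it spectroscopically.

1. Prepare vesicles without calcein. Set up a grid of total peptide P and lipid L spanning the incubations as they stood before dilution. Keep your buffer and the hour at 37°C, since equilibration can take that long.
2. With the stirrer running, excite at 280 nm and acquire each complete emission spectrum. Remove the background using vesicles at the same concentration.
3. Measure a known peptide concentration in buffer and fit a log-normal band. Expect its maximum near 355 nm.
4. Fit the grid spectra as sums of two log-normal bands. For free peptide, retain the reference position and width and adjust only amplitude. For bound peptide, adjust all three. You need no fully bound sample.
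5. Calculate free peptide as F = reference concentration × sample free amplitude/reference amplitude. Your axis is x = (P − F)/L. The local partition coefficient is K = xW/F, with W = 55.3 M and F in molar units.
6. Verify that the bound band has moved to shorter wavelengths, roughly 330–335 nm if buried. Without a shift, this approach cannot work. Also confirm that 0 ≤ x ≤ P/L, and look for aggregation by dynamic light scattering at these concentrations.
7. Assign x to each leakage point by interpolation within the grid. Avoid averaging K, which may climb and then drop as either concentration increases.

Keep your regression for predicting doses, and label its coefficient apparent. The mismatch rests on little evidence and its cause is unsettled, so report both values instead of dividing yours by an assumed factor.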